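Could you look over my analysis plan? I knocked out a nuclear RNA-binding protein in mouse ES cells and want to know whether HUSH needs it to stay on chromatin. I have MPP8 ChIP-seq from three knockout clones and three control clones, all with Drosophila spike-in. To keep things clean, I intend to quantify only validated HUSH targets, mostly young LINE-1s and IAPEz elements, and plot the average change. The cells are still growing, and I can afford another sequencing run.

Spend that run on TASOR ChIP-seq in both genotypes, preferably with an endogenous tag because the antibodies are troublesome. MPP8 also associates with KRAB zinc finger–TRIM28 complexes, which can occupy your validated IAPEz targets. Its signal there can climb while HUSH leaves, and neither spike-ins nor extra clones reveal which complex carries it.

1. Sort control peaks into MPP8-plus-TASOR and MPP8-only sets, without requiring H3K9me3.
2. Split the targets by TRIM28 occupancy, H3K9me3 and repeat family, adding those tracks if needed. Drop the overall average, since LINE-1 losses and LTR gains can cancel.
3. Calculate log2(knockout/control) from normalized signal for each protein in each class.
4. Read HUSH occupancy from TASOR. If it falls while MPP8 rises, report HUSH loss with increased independent MPP8 binding. A parallel gain at TRIM28-bound MPP8-only sites supports an effect outside HUSH.
5. Check subunit levels, co-immunoprecipitation and LINE-1 ORF1 protein.

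Until TASOR is measured, describe your result as MPP8 binding and leave HUSH occupancy at TRIM28-bound sites unresolved.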